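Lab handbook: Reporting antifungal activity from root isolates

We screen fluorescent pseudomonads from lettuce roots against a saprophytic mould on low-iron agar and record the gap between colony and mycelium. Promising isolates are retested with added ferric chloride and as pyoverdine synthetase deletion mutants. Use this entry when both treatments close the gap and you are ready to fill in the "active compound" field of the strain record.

1. Enter "unidentified; requires the pyoverdine gene and low iron" for now. Deletion and iron shut down the same pathway, so both could remove another antifungal that depends on it.

2. Purify the pyoverdine. Load filtered supernatant onto C18, wash with water, elute with 70% acetonitrile and evaporate. Check by HPLC, because contaminants may be active.

3. Challenge the same mould on the same agar with doses bracketing what the isolate produces. Include solvent and iron-saturated pyoverdine controls. This test matters most, since faint inhibition cannot account for a wide gap.

4. Measure pyoverdine and activity across several low-iron media and any other inactive mutants. Plentiful pyoverdine without activity suggests it is insufficient. Compare extracts on one agar to keep the mould's sensitivity constant.

5. Extract cells and supernatant with ethyl acetate, retaining the aqueous phase. Assay all reversed-phase fractions, including a hold at 100% acetonitrile, because hydrophobic inhibitors elute late. Run the mutant alongside.

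6. Enter "pyoverdine" only if realistic doses reproduce the gap and activity purifies with it.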